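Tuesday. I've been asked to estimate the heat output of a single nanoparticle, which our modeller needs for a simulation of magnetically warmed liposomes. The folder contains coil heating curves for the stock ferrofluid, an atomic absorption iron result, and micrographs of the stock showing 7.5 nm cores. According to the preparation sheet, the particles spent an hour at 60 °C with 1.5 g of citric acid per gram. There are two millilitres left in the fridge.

Power per particle needs a particle count, and I was about to get that from the iron result. But an hour in warm acid may have turned something like half the iron into complexes and fragments that hardly heat. I'd be sharing the watts among cores that don't exist, and the simulation would inherit the underestimate.

So I need the magnetic mass of this very stock. I'll freeze a measured aliquot, record its moment out to 5 T, remove the water and holder signal, and extend the high-field line back to zero. That intercept, m₀, leaves out the paramagnetic iron. Then c = m₀/(σ × aliquot volume), with σ around 50 A·m²/kg for cores this small.

Corrected heating power divided by (c × heated volume) gives specific loss power. Multiplying by the mean core mass, from the micrographs and oxide density, gives watts per particle.

I'll also compare 0.70c with the absorption result. If it's much lower, I should see a positive high-field slope. The modeller gets that ratio, the field settings, and an error bar that includes σ.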